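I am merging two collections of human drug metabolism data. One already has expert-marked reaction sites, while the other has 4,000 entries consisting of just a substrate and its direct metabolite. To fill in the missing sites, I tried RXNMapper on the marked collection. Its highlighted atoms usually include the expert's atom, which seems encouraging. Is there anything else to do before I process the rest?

Rescore that output for exact agreement, alongside maximum common substructure (MCS) alignment and LocalMapper. Report three fractions for each: identical atom sets, partial overlaps, and hits only on neighbouring atoms. Merely including the expert's atom rewards a tool for highlighting too much, and can put the weaker mapper first.

With co-reactants absent, anticipate RXNMapper falling some 15 to 20 points behind the other two on exact agreement, with around threefold more partial labels than MCS. The suspected mechanism is that old atoms get mapped into newly attached groups. It has not been firmly established, so open your partial matches and trace the added oxygens.

Unless your results disagree, process the unmarked entries with MCS after standardising charges and tautomers. Then apply your experts' conventions: the accepting atom for additions, the departing carbon for dealkylations, and the carbonyl carbon for ester hydrolysis. Include symmetric equivalents and keep a note of the rule applied. Spend your manual effort on pairs where neither molecule contains the other, and finish by checking roughly 140 entries drawn at random.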